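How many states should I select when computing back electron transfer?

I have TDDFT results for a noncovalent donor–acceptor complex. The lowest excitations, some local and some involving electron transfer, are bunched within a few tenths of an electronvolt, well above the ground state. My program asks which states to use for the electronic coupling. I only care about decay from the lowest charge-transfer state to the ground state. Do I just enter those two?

Enter the ground state and the whole bunch, bright states too, and use multistate fragment charge difference.

Your charge-transfer state can borrow character from its neighbours, even when it looks fairly clean. That pollutes its off-diagonal charge element with the ground state, and the two-state formula then scales the pollution by your large gap. Back-transfer couplings can end up 30 to 100 times too big. Forward couplings are more forgiving, typically landing within a factor of three on either side.

If your program lacks the option, do it yourself:

1. Export the full donor-minus-acceptor charge matrix and find its eigenvector matrix, U.
2. Label eigenvalues around 0 as neutral and around ±2 as charge transfer.
3. Form H = UᵀEU, where E is the diagonal matrix of state energies.
4. Rediagonalize each block, applying those rotations to all of H. The interblock entries are the couplings.
5. Include more states until your answer stabilizes.

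People report mixed results, so check against your two-state value and, if available, a measured lifetime.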